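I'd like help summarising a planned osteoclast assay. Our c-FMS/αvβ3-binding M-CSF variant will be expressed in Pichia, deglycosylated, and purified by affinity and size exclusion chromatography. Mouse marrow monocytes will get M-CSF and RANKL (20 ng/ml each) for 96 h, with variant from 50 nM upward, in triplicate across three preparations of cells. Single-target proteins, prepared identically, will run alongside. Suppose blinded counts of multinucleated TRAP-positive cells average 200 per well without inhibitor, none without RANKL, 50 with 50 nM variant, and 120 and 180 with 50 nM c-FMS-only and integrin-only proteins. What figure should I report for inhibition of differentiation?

The assay window runs from 200 osteoclasts per well without inhibitor to none without RANKL, so no background subtraction is needed. The variant gives (200 − 50)/200, or 75% inhibition, compared with 40% for the c-FMS-only protein and 10% for the integrin-only protein.

A toxic preparation could also lower the count, for example through residual yeast material or purification reagents. To explain this result, it would have to eliminate much of the osteoclast yield. Yet the integrin-only protein, prepared identically and used at the same concentration, lowers counts by just 10%. Even if all of that were toxicity, using it as the baseline would leave 72% inhibition. A contaminant unique to the variant is not strictly excluded, but is unlikely after the same two chromatography steps.

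Blocking c-FMS can also reduce precursor survival and proliferation, while blocking αvβ3 can impair adhesion and fusion. These are expected routes by which the variant would prevent osteoclasts from forming. They do not change the figure, although the count cannot say which step is most affected.

The figure to report is 75% inhibition of osteoclast differentiation at 50 nM, measured as multinucleated TRAP-positive cells at 96 h relative to the uninhibited control. It should be calculated within each cell preparation and given as the mean and spread of the three, alongside the 40% and 10% for the single-target proteins.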